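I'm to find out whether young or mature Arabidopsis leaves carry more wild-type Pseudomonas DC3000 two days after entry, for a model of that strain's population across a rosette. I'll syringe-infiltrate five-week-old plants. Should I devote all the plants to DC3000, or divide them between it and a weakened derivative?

Most people would worry about stomata differing with age, but the syringe bypasses them. More interesting is that my measuring agent acts on its host, which misleads whenever the result is taken as the undisturbed state. DC3000 can grow equally at both ages while a coronatine-deficient mutant grows more in young leaves, probably because coronatine suppresses salicylic acid defences. With reports mixed, a claim about basal resistance would need checking with both.

But the model concerns the wild type itself, and any suppression belongs in the number I want. All the plants get DC3000. I'll infiltrate at OD600 0.0002, confirm equal day-zero counts, and sample both ages at 48 hours in three experiments, reporting the counts as susceptibility to that strain.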